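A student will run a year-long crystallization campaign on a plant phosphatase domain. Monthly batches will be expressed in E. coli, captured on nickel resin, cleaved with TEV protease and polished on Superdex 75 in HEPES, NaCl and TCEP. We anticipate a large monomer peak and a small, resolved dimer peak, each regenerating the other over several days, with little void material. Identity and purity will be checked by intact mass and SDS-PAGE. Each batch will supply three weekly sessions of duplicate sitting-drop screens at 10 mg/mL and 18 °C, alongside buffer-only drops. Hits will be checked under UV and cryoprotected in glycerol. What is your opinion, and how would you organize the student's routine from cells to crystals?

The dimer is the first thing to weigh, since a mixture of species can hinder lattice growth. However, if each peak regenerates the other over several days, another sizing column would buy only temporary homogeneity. Would temporary homogeneity be enough? It could be, since drops can be set within hours and crystals may nucleate before the species remix. Fresh monomer and fresh dimer are therefore different starting materials, with different surfaces available for packing. Possibly only one will crystallize, and there is no reason it must be the more abundant. Pools refrigerated for the second and third sessions would lose that distinction, while looking unchanged by SDS-PAGE and denaturing mass.

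Can the student get enough dimer? Probably, because association is slow and favoured by concentration, so a freshly purified batch may understate what is obtainable. The scant void material suggests that a short wait would be tolerated.

I would keep the monthly preparation and hit checks, and change two things. Leave half the cleaved protein at several mg/mL and 4 °C until its dimer fraction levels off, allowing about three days, before polishing it. Then screen both peaks separately at 10 mg/mL, setting the first trays immediately and flash-freezing the rest that day for later sessions, with one thawed aliquot of each checked on the column.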